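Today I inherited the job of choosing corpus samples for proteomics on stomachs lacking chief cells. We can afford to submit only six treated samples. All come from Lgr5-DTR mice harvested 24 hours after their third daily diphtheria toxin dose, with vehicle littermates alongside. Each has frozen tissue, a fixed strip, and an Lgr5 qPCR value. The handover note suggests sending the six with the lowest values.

That ranking could waste our budget. Remaining gland and isthmus cells seem able to boost Lgr5 until a stomach stripped of chief cells reads like a control. Probing sections for the transcript would pick up those cells too.

I will stain the fixed strips for gastric intrinsic factor (GIF) and score each as 1 − (GIF+ cells per gland ÷ vehicle mean). Only samples with near-total loss, confirmed by histology, will qualify. Since experience elsewhere is mixed, I will also check whether our Lgr5 values bear any relation to those scores.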